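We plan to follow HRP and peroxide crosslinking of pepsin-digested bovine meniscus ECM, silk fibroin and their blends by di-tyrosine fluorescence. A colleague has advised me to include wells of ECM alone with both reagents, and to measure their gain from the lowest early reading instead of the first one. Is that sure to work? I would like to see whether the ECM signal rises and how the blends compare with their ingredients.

Yes, it will show the ECM's later rise apart from its initial fall. Without it, you can get negative curves that obscure the rise, since this ECM fades for about ten minutes after both reagents are added. Higher peroxide doses make it fade further, and neither a time-zero value nor a peroxide-free well accounts for that.

What I can't promise is a truer measure of total crosslinking, because the two baselines have never been compared on that score. You forfeit whatever forms during the fall, and any fading afterward stays in the data.

The fall is established for 2.5–10% (w/v) ECM with 10 U/mL HRP and 0.01% H2O2 at 37 °C, so use those conditions and read at 360/460 nm every 5 minutes for three hours. Include ECM alone at each concentration, measure from its low point, and state how far it fell. Measure silk and blends from their first readings. Then set each blend against its ingredients added together, remembering that a gap no bigger than the fall may be the same fading masked by silk. Go ahead with your colleague's design.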